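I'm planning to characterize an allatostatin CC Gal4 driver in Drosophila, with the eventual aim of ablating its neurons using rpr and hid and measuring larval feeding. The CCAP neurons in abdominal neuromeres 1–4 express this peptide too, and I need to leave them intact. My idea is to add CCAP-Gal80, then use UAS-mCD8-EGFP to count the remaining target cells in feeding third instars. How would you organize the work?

Subtracting CCAP cells with CCAP-Gal80 is the standard move, but it doesn't always clear them. With MIP-Gal4 in wandering third instars, some EGFP remains in the very neurons you want to protect, while Burs-Gal80 or Pburs-Gal80 removes it. That ranking is unproven for your driver and younger larvae, so treat it as a guide to where to begin.

First, combine your driver and reporter with Pburs-Gal80, keeping a version without Gal80 for comparison. Next, dissect both as feeding third instars and label them with antibodies against EGFP and MIP, which these neurons also make. Cells that are green in the comparison larvae should have MIP but no EGFP in each of the four protected segments, and your intended targets should keep their fluorescence.

Then introduce rpr and hid, and repeat the MIP stain to see that the protected cells survive, since losing a reporter doesn't guarantee safety from cell-killing genes. Start with the Pburs-Gal80 cross, and move on to feeding assays once both stains show the cells are spared.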